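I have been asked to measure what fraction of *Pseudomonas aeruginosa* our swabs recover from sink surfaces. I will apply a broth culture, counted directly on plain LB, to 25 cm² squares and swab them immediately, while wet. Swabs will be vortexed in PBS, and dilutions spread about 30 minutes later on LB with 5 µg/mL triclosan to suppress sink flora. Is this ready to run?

Death by drying is the obvious worry, but the squares will still be wet. What bothers me is that the recovered cells take a detour, through a wait and then a challenge, which the reference cells skip. Conditions during a wait can go on limiting growth after it ends. Cancer cells kept for days in low serum can barely form colonies in soft agar even with full serum restored, an effect nobody has explained.

My equivalents are the time in buffer and the selective plate. Any cells that fail there will shrink my numerator only, and I will blame the swab for leaving behind bacteria that it collected.

So the plan needs changing. Although *P. aeruginosa* normally resists triclosan, half an hour in PBS can cut its counts on this agar by roughly a quarter to four-fifths without killing it. The mechanism is unknown, and the size depends on strain and seemingly on plating density, so I can't simply correct for it. I will keep PBS and count both inoculum and swab eluates on Vogel–Bonner minimal agar without triclosan. I will also plate swabs from uninoculated squares, which should show whether that medium holds back the sink flora.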